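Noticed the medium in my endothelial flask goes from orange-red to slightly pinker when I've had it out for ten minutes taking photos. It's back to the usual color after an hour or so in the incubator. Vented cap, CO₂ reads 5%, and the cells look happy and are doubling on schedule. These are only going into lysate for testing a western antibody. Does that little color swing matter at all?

No, it doesn't matter for your lysate. CO₂ escapes through the vented cap, so the pH rises a little and the phenol red turns pinker, then the incubator reverses it. That's normal for bicarbonate-buffered medium, and your cells are growing well, so take your photos and harvest as planned.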